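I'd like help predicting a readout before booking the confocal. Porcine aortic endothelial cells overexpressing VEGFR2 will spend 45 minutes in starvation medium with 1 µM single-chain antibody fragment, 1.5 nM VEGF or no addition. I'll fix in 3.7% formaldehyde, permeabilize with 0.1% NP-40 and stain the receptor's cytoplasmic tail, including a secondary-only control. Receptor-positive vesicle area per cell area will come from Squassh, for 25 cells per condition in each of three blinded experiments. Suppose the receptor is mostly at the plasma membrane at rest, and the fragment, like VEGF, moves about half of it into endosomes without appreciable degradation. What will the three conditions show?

An antibody against the cytoplasmic tail will label receptor at both the plasma membrane and endosomes in permeabilized cells. The tail faces the cytosol in both places, and neither VEGF nor a fragment bound outside the cell should mask it. With no appreciable degradation, total staining should stay similar while its distribution changes.

The main concern is that segmented vesicle area is an indirect measure of removal from the surface. Squassh detects locally bright objects, so surface clusters or ruffles could be counted, particularly in flat endothelial cells where the membranes are hard to separate axially. For this to erase the difference, however, resting cells would need about as much punctate signal as treated ones. A mostly surface receptor spread over a large membrane gives a comparatively diffuse signal, whereas half of that receptor concentrated in endosomes gives bright, readily segmented spots. Surface clustering could complicate an unknown mechanism, but here the movement into endosomes is given.

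Overexpression may also leave some receptor in the Golgi and other biosynthetic compartments. That would raise the baseline in all three conditions and reduce the fold change, but with most receptor at the surface it is unlikely to hide so large a redistribution.

Untreated cells should therefore show mainly diffuse membrane and edge staining, with a few puncta and a low but nonzero vesicle area per cell area. VEGF and the fragment should each produce many more bright cytoplasmic puncta, weaker surface staining and a clearly higher vesicle area ratio, of broadly similar size. The secondary-only control should be nearly blank. The exact fold increase cannot be derived from the 50% internalized, because area also depends on endosome size, packing and the detection threshold. The confocal session can go ahead as planned, with acquisition and segmentation settings held constant across conditions.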